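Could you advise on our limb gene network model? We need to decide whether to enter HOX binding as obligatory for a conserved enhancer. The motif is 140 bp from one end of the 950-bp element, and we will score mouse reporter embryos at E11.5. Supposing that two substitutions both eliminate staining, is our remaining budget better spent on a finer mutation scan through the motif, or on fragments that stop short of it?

Your model needs to know what happens when a component is missing, while your mutants show what happens when it is altered in place. In a closely cooperating assembly, an alteration can cost more than that component ever contributed, because it may interfere with the rest.

A changed HOX motif might leave a malformed complex that blocks the other activators. That mechanism is inferred, and nobody knows how common the behavior is, but every mutant in a finer scan could share it. Your model would then switch the enhancer off in conditions where it might still work.

Choose the shorter fragments, because repeated silencing by substitution is compatible with activity after deletion. Cut at two points, perhaps 180 and 250 bp from that end, and run both beside the full element. If they also lose expression, activating input is supported, although you have removed neighboring sites too.

If they still stain, flip 50–80 bp around the motif in both the normal and the substituted enhancer, and repeat with different breakpoints. Rescue points to context-dependent disruption, provided that the normal flipped version works.

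Don't erase the HOX connection yet, especially if flipping gives no rescue. The cuts may have taken out an activator and its opposing repressor together. Mutate the neighboring sites, each alone and each with the HOX substitution, and look for stronger or restored expression.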